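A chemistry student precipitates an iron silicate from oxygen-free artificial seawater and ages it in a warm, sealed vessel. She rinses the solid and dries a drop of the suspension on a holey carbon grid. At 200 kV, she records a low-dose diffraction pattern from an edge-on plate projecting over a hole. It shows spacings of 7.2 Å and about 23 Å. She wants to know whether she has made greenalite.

1. When would such a plate need irradiating before its pattern is indexed?

It would if quartz enclosed it, adding host reflections and double diffraction. At 200–300 kV, quartz amorphizes sooner than greenalite, so exposure clears both away.

2. Does her sample call for that?

No. Her plate hangs over a hole with no quartz in the beam. Further exposure would only risk damage, so she should index her low-dose pattern directly.

3. What can she conclude?

The pattern supports greenalite. Related silicates share the 7.2 Å basal spacing, but she also has the 23 Å superlattice.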